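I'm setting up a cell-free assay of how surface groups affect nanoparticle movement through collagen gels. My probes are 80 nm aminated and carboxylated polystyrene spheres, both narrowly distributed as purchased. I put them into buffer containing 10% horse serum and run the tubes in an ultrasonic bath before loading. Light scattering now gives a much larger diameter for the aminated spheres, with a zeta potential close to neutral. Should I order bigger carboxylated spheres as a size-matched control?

Hold the order until you have measured aminated spheres that never entered the bath. Sonication in the presence of serum can aggregate aminated polystyrene under conditions that leave carboxylated particles dispersed. Near-neutral spheres may still be mostly single after gentle mixing. Clusters caught in collagen could look like surface binding, and larger solid spheres would be a poor control for them.

This behavior is established only for a narrow set of conditions, which differ from yours, so test it directly:

1. Confirm that each stock has a polydispersity index under about 0.08 in water.
2. Make each serum dilution and share it between two tubes. Give one your bath treatment and only vortex the other.
3. Read them without delay, along with particle-free serum buffer.
4. Abandon the bath wherever it alone produces larger peaks. Should both tubes be poor, look into the buffer, particle concentration and stock.
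5. Aim for comparable, reproducible dispersions with an index near 0.2 or lower, and verify single spheres by electron microscopy.
6. Load fresh suspensions, and resize a spare portion when the run ends to catch slower clustering.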